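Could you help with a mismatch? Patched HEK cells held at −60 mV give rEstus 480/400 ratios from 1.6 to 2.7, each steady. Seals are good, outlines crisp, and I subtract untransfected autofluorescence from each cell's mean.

I'd first suspect internal sensor inflating the 400 nm denominator. Crisp outlines at 480 can hide compartments that are bright at 400, probably because their acidity favors the chromophore form excited there. They don't report voltage, so a whole-cell mean lowers each cell's ratio by a different amount. Subtracting untransfected autofluorescence can't fix that, since those cells contain no sensor.

Open the 400 images and look for interior signal, then plot ratio against brightness. Low ratios in cells with bright puncta suggest internal sensor, while scatter that fans out in dim cells suggests variable autofluorescence. Reanalyze with a thin membrane mask drawn at 480 and applied to both channels, dropping stretches that touch puncta at 400. Subtract local background, and exclude cells less than about five times autofluorescence at 400. If internal sensor was responsible, the low ratios should rise most and the spread should shrink.

Next, check position, since the two excitation fields may not match. Move one unpatched cell around the field, and flat-field each channel if its ratio changes. Also standardize focusing light and time after break-in, as photoswitching and dialysis can shift the baseline. Clamp error is unlikely to explain this much unless access is poor and holding currents are large.

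If the spread persists, step several cells from −120 to +40 mV. Curves that overlap after dividing by their −60 mV values differ only in scale, which leftover 400 signal can also cause, whereas different fractional responses suggest residual background. You can then anchor each cell at a known voltage, or use a pooled calibration for population means only.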